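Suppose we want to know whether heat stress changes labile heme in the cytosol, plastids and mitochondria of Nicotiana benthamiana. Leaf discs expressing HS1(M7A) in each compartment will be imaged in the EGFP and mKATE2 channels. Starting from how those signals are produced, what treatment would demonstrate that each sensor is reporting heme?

Heme binding quenches EGFP and spares mKATE2. Let f be the fraction of sensor with heme bound, q the fraction of green emission lost on binding, and R₀ the ratio without heme. Sensor abundance cancels between channels, so ideally the measured ratio is R = R₀(1 − qf).

A positive control must therefore change f, which depends on the heme available beside the sensor. An unchanged R can mean either that the sensor is faulty or that the treatment left f alone.

Heme in the bath does not guarantee a change in f. Indeed, 0.5 mM hemin without surfactant produces no detectable response in these discs, even from a working cytosolic sensor. Limited entry, persistence in the ferric state, and rapid binding or breakdown are all untested explanations.

We can instead change how much heme the cell makes. Supplying the precursor 5-aminolevulinic acid (ALA) raises labile heme in all three compartments, so R falls. Gabaculine inhibits ALA synthesis, so R rises. The procedure follows.

1. Treat discs with 0.5, 1 or 2 mM ALA in 20 mM Tris, pH 7.4, for 24 hours in darkness.
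2. Treat others with 125, 250 or 500 µM gabaculine in PBS for 24 hours.
3. Pair each series with its buffer. Omit nuclei, which hardly respond to gabaculine or to ALA up to 1 mM.
4. Since hemin's performance differs by laboratory, check it locally. Keep age-matched cytosolic discs in 0.5 mM hemin, 1 mM ALA or their vehicles for 24 hours in darkness.
5. Include a brief hemin dip, because surface hemin absorbs light and can alter R without altering f.
6. Rinse, image away from cut edges, and calculate R.

Retain hemin if it reproducibly lowers R below both vehicle and dip. If neither compound works, troubleshoot the assay. If ALA alone works, validate all three sensors with ALA and gabaculine.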